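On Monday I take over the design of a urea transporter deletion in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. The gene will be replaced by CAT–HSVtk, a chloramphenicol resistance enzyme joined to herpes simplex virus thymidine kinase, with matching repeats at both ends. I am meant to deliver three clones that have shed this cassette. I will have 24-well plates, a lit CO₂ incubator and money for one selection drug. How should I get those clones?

Most people would reach for ganciclovir, but Ha1 with this fusion keeps growing in it, only slightly slowed even at 2 mg/mL. I would mostly recover my starting strain.

My money goes on 5-fluoro-2′-deoxyuridine. At 10 µg/mL, it kills most of these marker-bearing cells inside a week and leaves wild type alive. I will add it to chloramphenicol-free MA medium and hold on to the plate however dead it looks, because marker-free cells take about 3 weeks to emerge. Survival is insufficient proof, so I will hand over three isolated clones with cassette loss confirmed by PCR.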